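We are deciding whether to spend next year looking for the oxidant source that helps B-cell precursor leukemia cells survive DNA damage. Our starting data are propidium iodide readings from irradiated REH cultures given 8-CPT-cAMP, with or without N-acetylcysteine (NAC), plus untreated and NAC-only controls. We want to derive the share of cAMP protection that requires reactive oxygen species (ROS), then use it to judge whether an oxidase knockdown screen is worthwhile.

Your controls lack unirradiated cells given both NAC and 8-CPT-cAMP. These leukemia cells tolerate either compound, but the mixture causes heavy apoptosis, apparently unrelated to ROS removal. The screen could end up chasing an artifact.

Viability after irradiation, V, is the product of survival under the drugs, U, and survival of radiation, 1 − K. Hence K = 1 − V/U, and protection is P = K(without agonist) − K(with agonist). The share lost on scavenging is 1 − P(with scavenger)/P(without scavenger).

Borrowing U from the NAC-only control assigns the mixture's killing to radiation, inflating that share. Even the correct U cannot rescue a toxic mixture, because the two injuries may interact.

Repeat with 100 μM ascorbate, added an hour before the agonist. Run vehicle, agonist, ascorbate and both, each with and without irradiation. Calculate P only if the unirradiated pair kills no more than its components, and verify ROS suppression with CellROX Green. Commit to the screen if ROS and protection both fall and a second compatible scavenger agrees.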